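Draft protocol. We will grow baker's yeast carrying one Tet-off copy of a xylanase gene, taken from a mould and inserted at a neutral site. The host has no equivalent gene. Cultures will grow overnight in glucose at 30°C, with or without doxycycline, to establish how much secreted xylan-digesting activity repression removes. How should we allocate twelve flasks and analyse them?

Comments. The only baseline is a modified strain, which matters whenever modification has already produced part of the treatment's effect. Putting a resident gene under Tet-off can do so, weakening its function before repressor is added and making the knockdown look small.

That requires a native function to lose. This gene is foreign, and no host allele or promoter has been replaced. The untreated culture supplies exactly the starting activity you want, so use all twelve flasks for the paired comparison.

1. Grow six starters from separate colonies.
2. Split each into treated and untreated flasks.
3. Harvest together and normalise activity to cell density.
4. Report the geometric mean of the six treated/untreated ratios, with its confidence interval.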